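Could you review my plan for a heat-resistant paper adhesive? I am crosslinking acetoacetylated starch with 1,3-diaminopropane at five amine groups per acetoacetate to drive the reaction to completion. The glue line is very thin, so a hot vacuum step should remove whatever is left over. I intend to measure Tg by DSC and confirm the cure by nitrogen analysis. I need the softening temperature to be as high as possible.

Cut the feed to about 1.0–1.2, or use a longer diamine. At five, many molecules attach at only one end, and diaminopropane's free end can apparently close onto its own enamine. The resulting six-membered aminal spends an acetoacetate without joining chains and can survive stripping, even from a thin layer. Your excess could therefore lower Tg, whereas a long diamine should give a plateau.

1. Prepare feeds of 1.0, 1.2, 1.5, 2.0 and 2.5, plus your original five. Repeat them with a long ether diamine as a control.
2. Dry the samples identically, then record Tg and transition width.
3. Take infrared spectra before and after stripping. A returning ester band at 1739 cm⁻¹ with one near 1238 cm⁻¹, without the ketone at 1714 cm⁻¹, suggests aminal.
4. Judge the cure by swelling or rubbery modulus. Nitrogen can look stoichiometric even when Tg has dropped.

The mechanism rests on indirect evidence from a different polyol, so let your own starch series set the final ratio.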